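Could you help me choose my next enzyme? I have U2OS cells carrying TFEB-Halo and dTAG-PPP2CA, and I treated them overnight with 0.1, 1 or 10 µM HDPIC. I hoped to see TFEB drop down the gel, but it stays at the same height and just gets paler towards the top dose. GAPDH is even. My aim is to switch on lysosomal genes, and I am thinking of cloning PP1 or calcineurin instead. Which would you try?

Keep PPP2CA and change how you recruit it. Your paler band suggests that HDPIC is lowering TFEB-Halo levels, which chloroalkane bridges can do without any detectable phosphate removal. Nobody has established why, but the loss needs no recruited catalysis, so another enzyme could leave you with the same blot.

First, repeat your doses alongside dTAG-only and inactive PPP2CA-H118Q cells. Adjust transduction to match expression, as the mutant may run low. Quantify the full TFEB smear against GAPDH, and phospho-TFEB against total TFEB. If every line loses protein, the compound is responsible.

Next, put bromoTAG on TFEB and add the non-covalent bridge BDPIC at 100 nM for two hours. With overexpression, this route can shift TFEB within half an hour. Lambda phosphatase gives you a reference shift of roughly 20 apparent kDa. Believe your shift only if it requires BDPIC and active PPP2CA together.

Then confirm the complex by co-immunoprecipitation and by competition with a 10- to 100-fold excess of non-degrading tag ligand.

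Finally, move to endogenous expression and measure your transcripts directly. Even strong nuclear entry may bring little gene induction.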